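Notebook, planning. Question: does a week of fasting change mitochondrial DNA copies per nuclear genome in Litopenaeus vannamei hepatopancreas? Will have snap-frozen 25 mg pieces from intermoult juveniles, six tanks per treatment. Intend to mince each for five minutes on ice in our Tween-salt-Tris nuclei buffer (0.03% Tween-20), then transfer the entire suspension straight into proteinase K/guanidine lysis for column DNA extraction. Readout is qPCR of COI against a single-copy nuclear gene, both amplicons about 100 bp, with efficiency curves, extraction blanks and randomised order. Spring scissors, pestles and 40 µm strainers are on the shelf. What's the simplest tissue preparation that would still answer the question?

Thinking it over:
What I need is for both genomes to reach the column in the proportion they had in the tissue. A nuclei buffer sounds as though it might upset that, but I'm transferring the entire suspension, so anything the Tween releases comes along. Straining or pelleting would create a bias by separating nuclei from mitochondria, which rules out the strainers. It also makes me wonder what the mince is for, since nothing downstream needs intact nuclei.

It might not be harmless, either. Hepatopancreas is a digestive gland full of nucleases and proteases, and freezing will have ruptured its compartments. Five minutes thawed in a mild buffer gives those enzymes access to DNA before any denaturant arrives. Fed and fasted glands may well carry different enzyme activities, and mitochondrial DNA lacks the nucleosomes that partly protect nuclear DNA, so losses could track treatment and shift the ratio. Ice and matched 100 bp amplicons probably keep this small, but randomising the order wouldn't remove it, and I gain nothing by accepting it.

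Fed glands will also be fattier, while fasted ones may pack more nuclei into 25 mg. Total yield cancels in the ratio, though, and the column washes and template dilution should deal with the lipid, with my efficiency curves there to show inhibition. Could dropping the mince leave undigested tissue and under-recover nuclear DNA? That seems unlikely in something this soft, which a pestle will disperse in seconds and proteinase K will finish off.

So I'll skip the nuclei buffer and scissors. Each piece goes, still frozen, straight into the proteinase K/guanidine lysis mix, gets ground immediately with a clean pestle, and digests until no fragments remain before the whole lysate goes on to column binding. I'm confident that this answers the question with less handling, and it doesn't need a pilot comparing preparations. The qPCR stays as planned, with the six tanks per treatment as my replicates.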